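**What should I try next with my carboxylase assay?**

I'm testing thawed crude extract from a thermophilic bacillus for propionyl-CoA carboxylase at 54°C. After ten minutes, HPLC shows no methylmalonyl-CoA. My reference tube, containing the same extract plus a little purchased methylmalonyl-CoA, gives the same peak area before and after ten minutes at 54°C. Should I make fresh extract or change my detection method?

Make fresh extract and keep using HPLC. Changing detection helps when hot extract hydrolyzes methylmalonyl-CoA faster than it builds up. In that case, you would supply [¹³C]bicarbonate and look for labeled methylmalonate, which a 260 nm detector misses. Your reference tube, however, shows that the thioester survives the whole incubation in your extract. Any appreciable amount made by the enzyme should therefore have appeared.

Troubleshoot this as a reaction that made too little product. Harvest actively growing cells, replace the ATP and bicarbonate, check the magnesium and propionyl-CoA, and try several protein concentrations.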